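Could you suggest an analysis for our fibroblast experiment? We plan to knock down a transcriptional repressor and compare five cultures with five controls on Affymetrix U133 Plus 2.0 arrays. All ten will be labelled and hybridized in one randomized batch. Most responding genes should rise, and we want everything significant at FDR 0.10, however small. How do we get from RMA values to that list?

Batch confounding is the first thing most people ask about, and your single randomized run deals with it. I'd look harder at the expectation that most responses share a direction. Normalization treats samples as broadly alike, and a one-sided response probably strains that assumption, leaving errors that vary with brightness.

In your cultures, unchanged genes in some intensity bands could be offset in all five knockdowns. Those with low variance would pass the test and be mistaken for targets. RMA doesn't reliably remove this skew, which can produce the majority of a long list of modest hits.

Before testing, plot the difference between group log2 means (M) against their average (A). Also plot each array against a reference made from each probe set's mean, trimmed 25% at both ends. If the bulk curves away from zero, remove control probe sets, leaving N rows, and rank these within each array. Discard the (N − 5000)/4 with the greatest rank variance, re-rank, and continue for four rounds in all.

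Fit each array's M against A by lowess, span 0.25, using only the 5,000 survivors, since fitting everything could erase real induction. Subtract the interpolated curve from every probe set. Check that the plots flatten and replicate variance falls, then test the corrected values.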